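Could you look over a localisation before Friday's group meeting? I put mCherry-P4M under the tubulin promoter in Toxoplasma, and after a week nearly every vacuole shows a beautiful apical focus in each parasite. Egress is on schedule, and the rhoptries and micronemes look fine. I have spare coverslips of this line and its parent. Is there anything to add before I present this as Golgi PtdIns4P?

Stain both sets of coverslips for GRA3 first. P4M binds so tightly that heavy expression can produce your focus, a clump of undersized vesicles carrying dense granule proteins. Egress, rhoptries and micronemes stay normal when this happens, so they cannot clear the probe.

Hide the mCherry channel and count vacuoles with dispersed, clustered or absent granules. If GRA3 bunches up in your line but is scattered in the parent, present the focus as probe-induced. Then locate the native lipid using GOLPH3 or faint P4M cells whose granules look like the parent's.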